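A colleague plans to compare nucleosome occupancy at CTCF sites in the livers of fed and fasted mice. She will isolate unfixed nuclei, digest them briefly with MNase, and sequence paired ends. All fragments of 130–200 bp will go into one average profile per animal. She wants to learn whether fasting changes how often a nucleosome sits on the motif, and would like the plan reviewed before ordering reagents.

The plan needs a check before averaging. CTCF sites can produce central fragments of about 122–137 bp, so her filter could admit material that may or may not be nucleosomal. Laboratories disagree here, with evidence for both fragile nucleosomes and footprints lacking H3.

She should graph fragment length by position relative to the motif in both groups. If a central population enters her window, she should map the flanks with approximately 162–188 bp fragments and follow the center separately. Her question about the motif itself then requires H3 ChIP after mild and stronger digestion, alongside CTCF ChIP, in fed and fasted liver.

Is the split certain to work? No. Those lengths come from one human iPSC line and its neural progenitors, and mouse liver may behave differently. The longer cutoff could also drop fragile nucleosomes. She will know the split is useful if the arrays come clearly apart from the central peak.

She should go ahead, take her limits from the liver plot, and hold any claim about motif occupancy until she has the ChIP.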